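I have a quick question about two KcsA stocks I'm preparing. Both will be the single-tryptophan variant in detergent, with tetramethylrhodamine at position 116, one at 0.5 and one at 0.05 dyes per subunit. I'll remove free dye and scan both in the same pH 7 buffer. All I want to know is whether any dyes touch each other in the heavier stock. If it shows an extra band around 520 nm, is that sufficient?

It is sufficient, and your two scans are the right experiment. Subtract the buffer spectrum from each, normalize them at the 554 nm monomer peak, and overlay them. Monomeric rhodamine has a shoulder of its own, so look for absorbance near 520 nm in excess of that in the sparse stock. That excess is the signature of stacked H-dimers.

Trouble with this band starts when people compare conformations and infer which way the sites moved. In your heavily labeled variant, acid opens the gate and carries the sites apart while the band intensifies, so taking it as a proximity gauge mistakes opening for closing. For that question you would turn to structures, or to homo-FRET anisotropy with a sparse reference and a lifetime check.

You are staying at one pH and asking only whether contact occurs. Whatever else encourages two dyes to stack, they have to touch to do it. Run the scans as planned, and if the extra band appears, state that some dyes in the heavier stock are in contact.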